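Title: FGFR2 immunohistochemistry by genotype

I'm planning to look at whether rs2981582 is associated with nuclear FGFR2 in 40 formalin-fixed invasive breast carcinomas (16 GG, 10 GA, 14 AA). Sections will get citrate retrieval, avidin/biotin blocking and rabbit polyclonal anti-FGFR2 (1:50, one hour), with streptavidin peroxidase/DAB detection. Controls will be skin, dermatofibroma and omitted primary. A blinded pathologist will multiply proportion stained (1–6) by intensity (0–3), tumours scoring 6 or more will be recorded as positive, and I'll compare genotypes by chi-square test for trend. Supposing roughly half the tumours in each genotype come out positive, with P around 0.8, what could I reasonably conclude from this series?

Proportion-by-intensity scoring was developed for nuclear hormone receptors in fixed breast carcinoma, so it suits this tissue, but FGFR2 has no validated cutoff. A threshold could hide an association by placing nearly every tumour on one side. Here it splits them about evenly, so a large shift in scores should show. Concealing one would require genotypes to differ mainly within the positive or negative categories, which is possible but unlikely. Comparing the raw scores would check this.

The scoring also assumes specific staining. Biotin blocking and the omitted primary address detection background, although neither they nor the positive tissues prove that the polyclonal antibody recognises only FGFR2 in nuclei. Cross-reactivity would have to dominate the scores to erase a strong association, and nothing described suggests that.

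Precision is the larger limitation. With 16 GG and 14 AA tumours, the 95% confidence interval for their difference in positivity is roughly ±35 percentage points.

The reasonable conclusion is that this series shows no evidence of association between rs2981582 and nuclear FGFR2 positivity as scored. It argues against a very large effect, but leaves modest effects open and does not test the variant's influence on cancer risk.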